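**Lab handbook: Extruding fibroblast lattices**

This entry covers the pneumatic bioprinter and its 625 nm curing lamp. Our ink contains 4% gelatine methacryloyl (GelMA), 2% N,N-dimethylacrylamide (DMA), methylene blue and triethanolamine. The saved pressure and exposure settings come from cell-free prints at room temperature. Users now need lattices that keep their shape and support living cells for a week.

Keep prints at about 4 °C until curing and washing are both finished.

1. Cool the dissolved ink as far as handling permits, then add newly harvested cells. Cold greatly reduces DMA toxicity.
2. Extrude at 4 °C. If this takes excessive pressure, try 3% GelMA, which flows more easily but cures more slowly.
3. Fix the time spent chilled and measure finished stiffness, because cooling before illumination stiffens certain GelMA inks.
4. Illuminate cold, initially for ten minutes at about 44 mW/cm². Verify that a cell-free lattice withstands an hour at 37 °C, since cold setting can disguise undercuring.
5. Wash cold once or twice for ten minutes, allowing about 3 mL per 50 µL printed. Solid strands can still hold most of their DMA as monomer, so rushing them into warm medium injures cells.
6. Renew the medium before incubating, to discard the released DMA.
7. Stain on days 0, 1 and 7 beside room-temperature prints, because death can be delayed and the supporting evidence covers only one fibroblast line.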